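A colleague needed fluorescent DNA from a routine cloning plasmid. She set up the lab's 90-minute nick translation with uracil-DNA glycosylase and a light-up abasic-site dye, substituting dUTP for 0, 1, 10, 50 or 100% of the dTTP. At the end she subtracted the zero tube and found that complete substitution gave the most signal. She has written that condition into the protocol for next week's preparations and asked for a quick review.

Her choice is sound, and she should go ahead with complete substitution.

With this labeling chemistry, a reviewer should ask whether the comparison ended before the ranking had time to change. That happens in one-pot rolling circle amplification lasting many hours. The polymerase keeps traveling around the circle, and although abundant dUTP gives more light for around 100 minutes, fractions under about 2% can eventually pass it. Choosing from an early reading then gives the wrong recipe.

Her reaction is a 90-minute nick translation. It makes a limited amount of new DNA, so brightness depends on placing plenty of labeling sites in that DNA. Dropping to 1% would simply remove most of those sites. She also compared the tubes after the same incubation that the preparations will receive, which leaves no later endpoint to predict.

She kept the combined dUTP and dTTP constant by substituting one for the other, and she subtracted the proper blank. The protocol can stand as written, with a dUTP-free tube included in each batch.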